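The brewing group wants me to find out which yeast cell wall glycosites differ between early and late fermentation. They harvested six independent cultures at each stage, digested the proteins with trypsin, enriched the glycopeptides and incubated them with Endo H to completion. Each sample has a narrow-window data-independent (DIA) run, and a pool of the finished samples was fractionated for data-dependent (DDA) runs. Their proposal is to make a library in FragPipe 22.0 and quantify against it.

My first question is what the library must be able to carry. This version's default glyco-N-DIA workflow writes out a modification only if it has a UniMod identifier. When peptides bear a wide variety of whole glycans, that rule can remove close to half of what was identified, and further fractionation does nothing to recover the excluded compositions. For such samples I would get coverage from a direct DIA search in Byonic, with precursors calculated from MS1.

These peptides, however, went through Endo H. Yeast N-glycans are of the high-mannose type that this enzyme cleaves, leaving one GlcNAc on each occupied asparagine. That remnant is listed in UniMod as HexNAc. The export rule therefore has nothing to remove, and I can follow the group's proposal.

1. I will search the pooled DDA fractions against the yeast proteome with contaminants and decoys. I will allow HexNAc on asparagine at 203.0794 Da and oxidation on methionine, and fix the cysteine modification to match the alkylating reagent.
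2. I will filter to a 1% false discovery rate and check that the modified residues fall in N-glycosylation motifs. Where a peptide has two candidate sites, I will assign one only if the fragments distinguish them.
3. I will build the library with retention times aligned across the fractions.
4. I will quantify all twelve DIA runs against it, again at a 1% false discovery rate, and look over the chromatographic peaks and missing values.
5. I will normalize the log intensities, compare the stages with cultures as the replicates, and adjust for multiple testing.

The report will describe the abundance of occupied sites. A change could reflect either the amount of protein or its occupancy, and the trimmed peptides no longer reveal the size of the original glycans. Within those usual limits, the standard library answers their question.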